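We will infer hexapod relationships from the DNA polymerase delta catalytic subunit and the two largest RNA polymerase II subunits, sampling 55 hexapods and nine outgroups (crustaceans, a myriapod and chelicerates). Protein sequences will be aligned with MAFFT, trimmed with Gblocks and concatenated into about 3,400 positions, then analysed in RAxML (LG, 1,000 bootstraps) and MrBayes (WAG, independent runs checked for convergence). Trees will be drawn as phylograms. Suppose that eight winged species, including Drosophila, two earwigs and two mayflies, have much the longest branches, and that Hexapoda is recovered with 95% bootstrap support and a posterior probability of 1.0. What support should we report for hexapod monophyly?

We should report hexapod monophyly as strongly supported, with 95% maximum likelihood bootstrap support under LG and a Bayesian posterior probability of 1.0 under WAG.

The eight long branches raise the possibility of long-branch attraction. Fast-evolving lineages can acquire the same amino acids independently, and a model that underestimates this can group them with misleadingly high support. What matters here is whether that could create the particular branch separating all 55 hexapods from the nine outgroups.

All eight are winged insects, nested well inside Hexapoda. If they attracted one another, Drosophila might be drawn towards the earwigs or mayflies, but that would only rearrange the winged insects and leave the membership of Hexapoda unchanged. If they were attracted to the distant outgroups, they would be pulled towards the base of the hexapods or out of the group altogether, which would tend to weaken support for monophyly. The real test of Hexapoda is whether the early-diverging wingless lineages, such as springtails, stay with the insects or fall among the crustaceans. For attraction to produce a false grouping there, we would expect those lineages to have the exceptionally long branches, and they do not.

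The long branches therefore give us no reason to discount either value or to make the result conditional on removing those species. They bear on the placement of those eight species within the winged insects, which is a separate question.

We will show both values at the hexapod node of the phylogram and state: "Hexapoda was recovered as monophyletic relative to the sampled crustaceans, myriapod and chelicerates, with strong support from about 3,400 amino acid positions in three nuclear proteins (bootstrap 95%, posterior probability 1.0)."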